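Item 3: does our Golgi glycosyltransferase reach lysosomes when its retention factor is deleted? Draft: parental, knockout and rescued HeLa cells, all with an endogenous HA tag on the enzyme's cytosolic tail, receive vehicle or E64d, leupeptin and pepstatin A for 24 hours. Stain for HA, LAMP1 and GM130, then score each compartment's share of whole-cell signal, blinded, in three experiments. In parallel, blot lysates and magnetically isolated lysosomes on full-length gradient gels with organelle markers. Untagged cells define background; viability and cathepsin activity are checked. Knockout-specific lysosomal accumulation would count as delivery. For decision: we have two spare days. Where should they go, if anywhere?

An HA tag on the cytosolic tail sits where retention machinery may bind, so it could cause mislocalization by itself. All three lines carry it, however, and parental cells stained for GM130 will show whether the tagged enzyme is still held in the Golgi. Rescue ties any difference to the deleted factor.

Would the tag survive delivery? On the lysosome's limiting membrane it faces the cytosol and remains stainable. If sorted into internal vesicles, it becomes exposed to degradation, which the inhibitors are there to slow, and the cathepsin assay confirms that they work. Cleavage could separate the tail from the catalytic domain, but full-length gradient gels allow intact enzyme to be distinguished from tagged remnants.

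What else do 24 hours of inhibitors do? They swell lysosomes, stall autophagic turnover and may trap some normally cycling Golgi protein. Parental and rescued cells receive the same exposure, so that background would not satisfy the knockout-specific criterion. Vehicle and viability measurements cover solvent effects and toxicity, and scoring shares of whole-cell signal limits the influence of expression differences.

Fixation and staining bring nonspecific signal, and loaded lysosomes can autofluoresce, which is what the untagged cells account for. Crowding near the nucleus could make Golgi signal overlap LAMP1, but GM130 identifies that region and fractionation provides evidence independent of optical resolution.

Could the magnetic isolation manufacture the result? Capture through anti-HA would collect Golgi membranes by the enzyme's exposed tail, but that method needs an HA-tagged lysosomal bait, and none is described in these lines. Loading with iron particles could perturb endosomal traffic, but would apply across genotypes and could not explain accumulation in the separately stained cells. Golgi carryover by any route would show in the organelle markers.

I see no remaining gap that warrants the two spare days. Run the draft unchanged, and read lysosomal accumulation that appears in the knockout and reverses on rescue as delivery.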